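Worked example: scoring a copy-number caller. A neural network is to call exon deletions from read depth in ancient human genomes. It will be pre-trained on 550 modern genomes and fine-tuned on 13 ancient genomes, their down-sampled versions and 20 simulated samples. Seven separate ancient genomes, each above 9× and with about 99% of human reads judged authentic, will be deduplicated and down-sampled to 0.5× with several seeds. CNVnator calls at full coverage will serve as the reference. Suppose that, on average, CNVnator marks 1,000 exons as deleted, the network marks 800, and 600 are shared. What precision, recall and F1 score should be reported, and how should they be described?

About 1% of the human reads may come from contaminating DNA, which matters in principle because such reads can fill in a real deletion. At 0.5× coverage, however, they contribute only about 0.005×. A homozygous deletion would show roughly 1% of normal depth instead of zero, and a heterozygous deletion roughly 50.5% instead of 50%. Those shifts are tiny compared with the sampling noise at this coverage, where an exon may receive only a few reads or none. Contamination would need to be many times higher to blur the depth classes, so it does not change the scoring.

The 600 shared exons count as true positives. The network marks another 200 that CNVnator does not, which count as false positives, and misses 400 that CNVnator marks, which count as false negatives.

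Precision is 600/800, or 0.75.

Recall is 600/1,000, or 0.60.

F1 is their harmonic mean, 2 × 600/(800 + 1,000), or about 0.67.

These are exon-level measures of agreement with CNVnator at full coverage, since that reference is itself a set of computational calls. The seven test genomes were separate from the training data, so the scores describe performance on unseen samples. Give the range across genomes and across seeds alongside them, remembering that the seeds are repeated draws from the same seven individuals.

A suitable report would read: "In seven held-out ancient genomes down-sampled to 0.5×, the network called exon deletions with a precision of 0.75, a recall of 0.60 and an F1 score of 0.67, calculated from mean counts against full-coverage CNVnator calls." In everyday terms, three quarters of the network's calls matched the reference, and it recovered three fifths of the exons that the reference marked as deleted.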